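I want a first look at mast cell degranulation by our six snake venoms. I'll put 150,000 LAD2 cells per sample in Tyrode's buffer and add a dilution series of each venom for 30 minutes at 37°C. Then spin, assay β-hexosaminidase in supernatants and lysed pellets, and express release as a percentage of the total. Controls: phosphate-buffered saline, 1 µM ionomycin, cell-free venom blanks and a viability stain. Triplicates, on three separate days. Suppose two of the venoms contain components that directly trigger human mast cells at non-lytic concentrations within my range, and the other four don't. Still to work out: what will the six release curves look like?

Two curves should rise with venom concentration while the cells remain viable, and four should stay near the saline baseline throughout the non-lytic range. The two active curves may be sigmoidal if the series reaches saturation, and their midpoints and plateaus need not match. As rough guides, I expect spontaneous release of 5 to 10% or less, and ionomycin release of 50% or more.

The reason is that β-hexosaminidase is stored in granules and is discharged within minutes of activation, so 30 minutes is ample. Expressing release against supernatant plus pellet corrects for differences in cell number, and the cell-free blanks account for any colour or enzyme activity in the venoms.

Could the pattern be peculiar to LAD2 cells? They differ from primary mast cells in maturity and protease content, but they degranulate well and express MRGPRX2, a major route by which basic venom peptides activate human skin mast cells. For the line to mislead me, it would have to lack the relevant pathway or respond through one that primary cells lack, and nothing here suggests either. Its differences are more likely to shift potency and maximum release than to change which venoms respond, so it suits a first look.

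Any venom could show a rise at the highest doses alongside falling viability, which I will score as lysis. With viable cells, the expected result is two rising curves and four flat ones.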